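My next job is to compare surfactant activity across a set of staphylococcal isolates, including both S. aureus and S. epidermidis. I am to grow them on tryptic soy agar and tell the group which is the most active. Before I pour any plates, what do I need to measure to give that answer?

The usual route is to mist with oil and take the widest halo, but that could make me pass over the strongest colony extract. S. aureus L0021-02 has a smaller halo than S. epidermidis L0021-06 on 1.5% tryptic soy agar, and still its extract spreads a drop farther. I therefore need a drop assay as well.

I'll start three independent overnight cultures of every isolate in tryptic soy broth, so that I can judge replicate error. From each I'll spot 5 µL onto parallel plates of 1.5% tryptic soy agar and incubate at 37°C.

One set is for halos. At 24 hours I'll airbrush it with a fine mist of mineral oil, photograph it at once and measure from the images.

A second set stays unsprayed. At 18 hours I'll rinse those colonies with water, move each strain into 500 µL of sterile water and vortex for 10 seconds.

That leaves my two measurements differing in colony age and rinsing. Those are the conditions under which the known reversal appears, and whether it survives matched handling is unsettled. So I want a third set, harvested unrinsed at 24 hours, with the suspensions adjusted to the same optical density.

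For every suspension I'll set 20 µL on Parafilm M, wait one minute and record the diameter. Water gives me the baseline, and 1% SDS shows strong spreading. The wider the drop, the more active the extract.

What if the orders disagree? Less soluble phenol-soluble modulins might stay close to a colony and keep its halo small, but handling might also be responsible. A disagreement wouldn't tell me the cause, or which assay better reflects production.

I'll rank each assay separately and keep both lists if they differ beyond replicate error. Whichever isolate I name to the group, I'll name the assay that puts it first.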